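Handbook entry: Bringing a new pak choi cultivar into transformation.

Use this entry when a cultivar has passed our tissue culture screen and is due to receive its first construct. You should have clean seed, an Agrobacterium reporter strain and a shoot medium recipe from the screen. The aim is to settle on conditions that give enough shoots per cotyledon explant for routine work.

1. Sow seed on 50 µM tenoxicam and withdraw it at excision. In Chinese cabbage, this early exposure adds roughly a third to post-infection shoot numbers, whereas later exposure does not help.
2. Run solvent-only, co-cultivation-only and shoot-induction-only treatments alongside it. Support is slim, and pak choi may respond differently.
3. Try the screen's NAA level and several higher ones on inoculated explants at fixed cytokinin. Infection depresses regeneration and can increase the auxin requirement, which the screen misses.
4. Choose by shoots per infected explant at 25–30 days, because that reflects working conditions.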